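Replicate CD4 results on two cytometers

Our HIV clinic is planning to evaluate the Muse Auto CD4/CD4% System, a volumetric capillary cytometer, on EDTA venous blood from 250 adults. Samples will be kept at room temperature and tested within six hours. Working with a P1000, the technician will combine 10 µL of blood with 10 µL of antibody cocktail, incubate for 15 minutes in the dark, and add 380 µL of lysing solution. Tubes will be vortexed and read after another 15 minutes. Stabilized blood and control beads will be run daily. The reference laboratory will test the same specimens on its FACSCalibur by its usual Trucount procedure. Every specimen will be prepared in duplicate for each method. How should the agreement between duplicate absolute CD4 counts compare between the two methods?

Let's follow a CD4 cell through the morning. It waits up to six hours in EDTA at room temperature, which it tolerates well. It then binds antibody, sits through red-cell lysis and is vortexed back into suspension. It should arrive intact and recognisable, and both duplicates share that history.

The uncertain moment is whether it gets into the tube at all. We are drawing 10 µL with a P1000, whose usual range starts at 100 or 200 µL. At 1% of capacity, the air cushion, plunger play and blood clinging to the wide tip all matter. An error of just 1 or 2 µL, quite plausible here, shifts the count by 10 to 20%. Antibody variation matters less if staining is saturating, and the 380 µL is fine.

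Can anything correct this? The Muse measures cells per volume of diluted sample and assumes a fortyfold dilution, so blood-volume error passes straight through. Beads won't reveal it, although stabilized blood prepared this way may scatter. Trucount also depends on blood volume, but normally uses 50 µL, reverse-pipetted with a suitable pipette.

We should therefore expect clearly worse duplicate agreement on the Muse, with a CV of very roughly 10 to 20% or more, against about 5% for Trucount. CD4 percentage should hold up much better because volume cancels. That gap would reflect the pipette, so before starting we should switch to a calibrated P10 or P20 for blood and antibody, reverse-pipetting the blood. We could then expect broadly comparable precision.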